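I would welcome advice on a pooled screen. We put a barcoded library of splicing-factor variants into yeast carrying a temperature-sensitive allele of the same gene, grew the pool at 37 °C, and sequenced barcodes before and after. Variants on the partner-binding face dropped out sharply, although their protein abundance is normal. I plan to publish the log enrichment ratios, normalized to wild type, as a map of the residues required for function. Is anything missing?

Barcode counts reflect each variant's performance alongside whatever host protein survives heating. That protein may occupy the partner, driving out weak binders that would suffice alone. If your factor oligomerizes, it may also shelter faulty variants.

Rerun the whole library at 37 °C in a host whose chromosomal copy is shut off with doxycycline. Take your starting sample once a blot specific for the resident protein shows it has cleared, and build the map from those ratios. These biases are not seen consistently, so plot one screen against the other to check yours.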